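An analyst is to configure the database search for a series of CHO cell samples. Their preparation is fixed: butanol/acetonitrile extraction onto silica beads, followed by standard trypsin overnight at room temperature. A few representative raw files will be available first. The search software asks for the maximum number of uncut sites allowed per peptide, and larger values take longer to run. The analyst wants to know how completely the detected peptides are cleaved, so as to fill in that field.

The missed-cleavage rate is the right measure for this task, and it can be used in the ordinary way.

It misleads when it is used to rank digests for proteome depth. For cultured-cell protein on silica beads, room-temperature overnight digestion gives fewer missed cleavages than a rapid trypsin protocol at 60 °C, although the rapid protocol identifies about 25–30% more proteins. The rate cannot reveal that loss because it describes only detected peptides. Here, however, the preparation is fixed and the detected peptides are exactly what the analyst is asking about. No judgment of depth is being made.

The procedure is as follows.

1. Search the representative files with full trypsin specificity and a deliberately generous allowance. A search cannot report peptides with more uncut sites than it permits, so a tight initial setting would hide part of the distribution.
2. Filter the identifications at the laboratory's usual false discovery rate.
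3. For each distinct peptide, count the internal lysines and arginines. Leave out the C-terminal residue, and treat sites before proline as the search engine's enzyme rule does.
4. Tabulate the fraction of peptides with no missed sites, one, two and so on. The overall rate is the number with at least one missed site divided by the number identified.
5. Check that the files agree reasonably well, and that the distribution has tailed off before the trial limit. If it has not, raise the limit and search again.
6. Select the smallest allowance that includes nearly all the confidently identified peptides. Higher values enlarge the search space for little return.

The resulting setting belongs to this preparation and should be revisited if the digest ever changes. For the present series, the analyst should enter the value indicated by the missed-cleavage distribution and apply it to every file.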